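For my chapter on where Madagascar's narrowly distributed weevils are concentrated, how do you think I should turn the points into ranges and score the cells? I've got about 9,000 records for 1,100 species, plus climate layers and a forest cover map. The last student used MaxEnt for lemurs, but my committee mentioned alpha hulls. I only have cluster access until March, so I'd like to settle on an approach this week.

I'd use buffered points and alpha hulls, trimmed to suitable habitat, and score cells by damped weighted endemism. You average eight records per species, and the narrow endemics probably have far fewer, so MaxEnt would be unreliable for the very species your chapter concerns.

Clean the names and coordinates first, watching for records placed at towns or province centroids, then count unique localities. For species with fewer than five, use 10 km buffers. For the rest, fit alpha hulls with the same buffer, retaining isolated valid records as buffered points. The R package rangeBuilder can increase alpha automatically until a hull meets your criteria. Clip to forest only for forest-dependent species, and keep the unclipped version too, since old records from cleared sites can otherwise vanish or make a species look naturally restricted.

On an equal-area grid of about 25 km, sum 1/(A + c) across each cell's species, where A is range area and c is a constant well above the buffer area. One or two localities usually understate a range, so plain 1/A turns collecting sites into hotspots. Compare c = 0, 5,000, 15,000, 30,000 and 60,000 km², and keep the smallest at which isolated specks fade while small, well-documented centers persist. The last value is only a rough starting point for global maps, and weevils with truly tiny ranges may need much less. Map richness and corrected weighted endemism (the score divided by richness) alongside it, flagging cells with very few records. A count of species in the smallest quartile of range size makes an easily explained cross-check, though it also favors collecting sites.

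Even with damping, your biggest risk is collecting bias, because places such as Andasibe and Ranomafana can look exceptional simply through effort. Map record density, and test whether hotspots score higher than random draws of the same number of records. Then rerun with 5 and 20 km buffers, with 50 km cells, and without single-locality species. Emphasize the areas that persist, and report which depend on c.

MaxEnt is the better choice for predicting unsurveyed sites, so keep it as an optional comparison for species with roughly 15 or more localities, using all the weevil records as background. That is the only part likely to need the cluster, so run it before March. The rest will run on a laptop, and a tally of localities per species should be enough to settle the approach with your committee this week.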